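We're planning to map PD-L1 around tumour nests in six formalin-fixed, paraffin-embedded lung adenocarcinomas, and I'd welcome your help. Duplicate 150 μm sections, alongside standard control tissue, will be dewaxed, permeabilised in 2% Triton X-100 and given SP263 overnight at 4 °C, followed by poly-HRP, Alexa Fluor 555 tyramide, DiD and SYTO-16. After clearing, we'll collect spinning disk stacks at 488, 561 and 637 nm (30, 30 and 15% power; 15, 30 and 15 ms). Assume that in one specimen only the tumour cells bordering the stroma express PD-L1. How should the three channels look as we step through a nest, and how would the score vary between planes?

The signal begins with fixed PD-L1, which stays in place through dewaxing and Triton. Formalin can mask its epitope, and no retrieval step is listed, but serious masking would show in identically processed positive control tissue.

Antibody and poly-HRP must then travel up to 75 μm if both faces are exposed. Overnight diffusion through delipidated tissue makes this plausible for the primary, especially with few positive cells to consume it. The bulkier conjugate has less margin. Any shortfall would follow distance from the cut faces, so rims that persist at mid-depth would exclude it. Activated tyramide binds covalently near the enzyme and survives clearing.

At detection, elastin, collagen and red cells add autofluorescence. To alter scoring, it would have to rival amplified Alexa Fluor 555 at these short exposures and trace tumour membranes. That is unlikely, as fibres and red cells have recognisable shapes.

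The 488 nm channel should therefore show SYTO-16 nuclei throughout nest and stroma, and the 637 nm channel should show DiD outlining cells in both, somewhat diffusely after lipid extraction. At 561 nm, a plane grazing the nest should show a patch of membrane-positive cells, opening into a ring around a negative core and closing again if the far edge lies within the section. The tumour proportion score will approach 100% in grazing planes and be lowest at the widest plane, roughly 35% for a 100 μm nest with a 10 μm rim. Larger nests will score lower, and single planes can cross the 50% threshold, so the whole-volume score is the better summary.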